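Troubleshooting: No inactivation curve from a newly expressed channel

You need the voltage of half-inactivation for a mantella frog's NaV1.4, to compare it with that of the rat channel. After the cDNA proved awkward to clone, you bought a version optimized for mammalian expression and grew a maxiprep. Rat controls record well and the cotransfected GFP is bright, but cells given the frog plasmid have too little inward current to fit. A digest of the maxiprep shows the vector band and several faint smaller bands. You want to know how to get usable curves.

**Likely cause.** The extra bands suggest that the channel gene has rearranged during bacterial growth. Buying an optimized gene does not rule this out. Optimization targets expression and may leave repeats or cryptic bacterial promoters, which could let deletion mutants outgrow intact clones. Transfecting more of this DNA will not repair it.

**Confirm.** Digest and sequence several independent clones. You can also screen more colonies at 30 °C in a strain for unstable inserts, but begin redesigning meanwhile. If separate clones keep coming back altered, resynthesize.

**Fix.** Rewrite the gene for the greatest possible nucleotide difference from the native one, keeping every amino acid.

1. Read the true sequence directly from PCR products of frog cDNA, with no passage through bacteria.
2. At every residue, take the synonymous codon furthest from the native codon. Where choices are equal, take the one furthest from your purchased version.
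3. Clear the draft of new repeats, promoter-like stretches, GC extremes and clusters of rare codons.
4. Score each draft by dividing matching bases by coding length. Favor the lowest workable score, and translate the draft to check the protein.
5. Tell the supplier to make it exactly as submitted, without reoptimizing.
6. Check that the plasmid survives another round of growth, and digest and sequence each transfection batch in full.

**Return to the measurement.** Establish that currents exceed those of mock-transfected cells before fitting inactivation curves. A stable frog gene may still give currents several times smaller than a mammalian one. If the sequence is intact, investigate weak expression before paying for another synthesis.

**Limits.** This remedy rests on limited experience with poison frog NaV1.4, and nobody has established how much divergence is enough. Your regrowth check is the test for your gene. Recoding suits a gating question, but it would invalidate work on native codons or RNA regulation.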